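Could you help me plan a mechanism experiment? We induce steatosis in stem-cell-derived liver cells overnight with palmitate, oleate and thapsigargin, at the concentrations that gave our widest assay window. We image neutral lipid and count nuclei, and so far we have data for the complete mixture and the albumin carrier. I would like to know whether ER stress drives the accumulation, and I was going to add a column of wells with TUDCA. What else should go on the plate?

The most important addition is a palmitate series. At a load chosen for maximum signal, TUDCA can appear inactive even though it lowers lipid at lighter loads. Fatty acids alone may supply over half of your signal. The combined stress might also overwhelm the chaperone, though that is untested.

1. Fix oleate at 25 µM and use 0, 50, 100 and 200 µM palmitate. Keep the oleate throughout, since thapsigargin alone produces little lipid.
2. At every load, run fatty acids with and without 1 µM thapsigargin, each with and without 500 µM TUDCA given beforehand. Carrier, TUDCA-only and thapsigargin-only controls bring this to 19 groups, or 57 wells in triplicate.
3. Designate 0 and 50 µM palmitate as your primary comparisons.
4. At 18 hours, measure lipid per cell for fatty acids alone (F), with thapsigargin (S), and with thapsigargin plus TUDCA (R). Calculate the stressor's share as (S − F)/S and the fraction of that share rescued as (S − R)/(S − F). Distrust the second number when S is near F.
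5. Check that nuclear counts hold steady, and see whether TUDCA lowers lipid without thapsigargin.
6. Harvest parallel wells at about 4 hours for CHOP and spliced XBP1, which can fade by the endpoint. Unless TUDCA lowers them, unchanged lipid tells you little.
7. For a positive control, give extra wells 20 µM obeticholic acid 24 hours before the complete mixture. It should reduce lipid even at the top load.
8. Treat this run as a pilot. Choose the lowest load where S clearly exceeds F, and confirm rescue there in independent experiments.

These concentrations rest on narrow evidence, so let the pilot set the thresholds for your cells and albumin ratio. Rescue only at low loads supports a role for ER stress at those loads, bearing in mind that TUDCA has other actions.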